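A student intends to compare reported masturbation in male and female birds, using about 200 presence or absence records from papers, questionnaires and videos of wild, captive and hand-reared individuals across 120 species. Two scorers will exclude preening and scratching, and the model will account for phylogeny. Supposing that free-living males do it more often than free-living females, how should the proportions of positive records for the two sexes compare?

Let's start with what makes a record positive: a bird performs the behaviour, and someone recognises and reports it. Over a limited period of watching, the sex that does it more often is more likely to be seen doing it. The difference would vanish if nearly every bird were watched long enough to score positive, but that is unlikely with such patchy sources.

Now we add the kept birds. Could confinement, lack of a mate or imprinting on people induce the behaviour? They could, and that might shift the overall proportion away from the natural one. To erase our sex difference, though, husbandry would have to boost females preferentially, swamp the difference in both sexes, or be much more common among the female records. Nothing here suggests that. Kept birds retain their sex-specific hormones and mating movements, so we would expect the direction to carry over even if the size changes. Including wild or captive status and rearing history in the model would help show how much it changes.

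We should also consider recognition. Male mounting of an object may be easier to identify than female rubbing, and excluding preening and scratching won't remove that asymmetry. It would probably widen the gap in the direction we have already assumed, so it limits our reading of the magnitude.

We should therefore expect a higher proportion of positive records for males than for females. The ratio of those proportions describes reported occurrence, and need not equal the ratio of rates in the wild.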